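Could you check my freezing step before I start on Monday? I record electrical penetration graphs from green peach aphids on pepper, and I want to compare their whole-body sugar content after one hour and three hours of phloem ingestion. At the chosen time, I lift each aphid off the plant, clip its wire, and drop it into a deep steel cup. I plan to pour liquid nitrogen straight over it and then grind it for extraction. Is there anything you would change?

Go ahead and pour directly. I would only freeze through a leaf, with the aphid suspended below, if you needed its stylets left in a plant cell for imaging, because a stream can wash a feeding insect off and unseat them. Yours is already off the plant and in a cup, so there is no feeding position to preserve.

Precool the cup, add the aphid, and promptly cover it with nitrogen, pouring gently enough to avoid splashing. Keep the handling time short and equal for both groups, and keep each sample frozen until extraction.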